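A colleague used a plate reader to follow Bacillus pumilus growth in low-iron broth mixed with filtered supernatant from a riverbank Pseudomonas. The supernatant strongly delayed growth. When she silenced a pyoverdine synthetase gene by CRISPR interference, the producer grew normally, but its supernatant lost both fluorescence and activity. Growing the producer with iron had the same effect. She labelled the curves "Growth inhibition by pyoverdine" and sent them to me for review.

The wells received whole supernatant, and both treatments acted on the cells that made it. Silencing and iron each shut down the pyoverdine pathway, so either could also remove another antimicrobial that depends on its enzymes or signalling. Their agreement does not identify a molecule. I recommend four steps, of which the first carries the most weight.

First, test pyoverdine alone. Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile and evaporate the solvent. Verify purity by HPLC, since other metabolites can come along. Using the same indicator, broth and reader settings, run a dilution series spanning the pyoverdine concentration in the original wells. Include iron-saturated pyoverdine and a solvent blank. A slight lag at the matching dose cannot explain a long delay.

Second, look for production without activity. Measure both after growth in several low-iron media, including glucose minimal and casamino acids, and see whether any inactive mutants retain pyoverdine. Assay all extracts in one broth, because the medium can change the indicator's sensitivity. An inactive sample rich in pyoverdine argues that it is insufficient.

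Third, find where the activity goes. Extract cells and supernatant from the active medium with ethyl acetate, saving the aqueous layer, which holds the pyoverdine. Separate by reversed-phase HPLC up to 100% acetonitrile and hold there, as very hydrophobic compounds may emerge only then. Remove the solvent and assay every fraction, with the silenced strain processed alongside.

Fourth, delete other candidate pathways, such as lipopeptide synthesis. Reduced but persistent inhibition would suggest several contributors.

Her label can stand if pure pyoverdine reproduces the delay at realistic levels and the activity purifies with it. Loss of that effect on iron loading would then support sequestration. She may well be right, as siderophores often act this way and the frequency of exceptions is unknown. For now, the caption should say that inhibition requires the gene and low iron, and that the compound is unidentified.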